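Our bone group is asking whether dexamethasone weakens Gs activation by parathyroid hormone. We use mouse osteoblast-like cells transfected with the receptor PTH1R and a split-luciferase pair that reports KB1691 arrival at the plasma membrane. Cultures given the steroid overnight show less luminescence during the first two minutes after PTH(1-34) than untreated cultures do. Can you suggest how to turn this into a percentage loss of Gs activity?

Your light comes from KB1691 gathering at the membrane, which can follow activation of Gq/11 as well as Gs. PTH1R couples to both, so a smaller early signal might mean that the steroid reduced Gq/11 activity while sparing Gs. Vehicle correction cannot separate two responses that both require hormone.

Divide the steroid-treated and control cells between 1 µM YM-254890, to shut off Gq/11, and matched 0.1% DMSO. Incubate for 30 minutes at 37°C and retain the compound throughout recording. Take 5 minutes of baseline, then 30 minutes with hormone or vehicle. In every group, divide wells by their baseline means and subtract the corresponding vehicle response.

After reviewing the full curves, integrate the YM-254890 responses over the same interval. The percentage loss of Gs signal is 100 × (1 − steroid area/control area).

I am extrapolating from other receptors in HEK293 cells, so check whether the inhibitor changes your traces at all. Any drop from the DMSO curve roughly measures Gq/11 involvement, allowing for crosstalk, and p63RhoGEF recruitment can verify the block.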